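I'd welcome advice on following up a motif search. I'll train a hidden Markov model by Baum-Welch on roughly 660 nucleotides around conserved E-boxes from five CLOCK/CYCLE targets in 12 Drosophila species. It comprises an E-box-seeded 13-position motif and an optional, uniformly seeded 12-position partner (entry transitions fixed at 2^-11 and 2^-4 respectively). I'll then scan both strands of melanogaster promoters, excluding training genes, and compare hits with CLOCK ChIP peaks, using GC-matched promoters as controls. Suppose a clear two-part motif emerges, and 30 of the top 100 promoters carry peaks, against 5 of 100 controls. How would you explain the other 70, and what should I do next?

I start from what the scan measures, which is sequence suitability. A ChIP peak also needs open chromatin and CLOCK/CYCLE in enough of the sampled cells at the sampled time, so even an accurate model should find many unoccupied sites.

Could five genes from related species have overfitted it? The 60 sequences are far from independent, so the motif may be narrow, but overfitting would not produce sixfold enrichment outside the training genes. I also wonder whether the E-box alone explains the enrichment. It could explain a good share, since GC matching doesn't match E-box content, but that affects the credit due to the partner while leaving the predictive result intact.

I would read 30% against 5% as real enrichment for CLOCK binding. The other 70 are probably a mixture of chance matches, inaccessible sites, weak binding below the peak threshold, and targets occupied in other tissues or phases. Next I would compare the full model with an E-box-only scan, then rank the 70 by conservation of both parts and their spacing, accessibility, subthreshold ChIP signal and CLOCK-dependent expression. Finally, I would test a few, alongside bound hits, in CLOCK-driven S2 cell reporters, mutating each motif part separately.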